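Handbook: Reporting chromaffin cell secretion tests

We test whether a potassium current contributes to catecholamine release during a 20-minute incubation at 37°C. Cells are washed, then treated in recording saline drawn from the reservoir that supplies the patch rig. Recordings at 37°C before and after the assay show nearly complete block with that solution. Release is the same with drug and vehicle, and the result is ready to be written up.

1. Accept the dose and interpret the null as usual. Underdosing is a concern when a blocker tested in saline is moved into culture medium, where it can quickly weaken even without serum. Here the cells received the very saline in which block was confirmed, at the same temperature and over the same period.
2. Report the difference from vehicle with its confidence interval, because this shows how large an effect could have been missed.
3. State that the result argues against a role for the current under these conditions. The existing recordings support this, so no further calibration is needed.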